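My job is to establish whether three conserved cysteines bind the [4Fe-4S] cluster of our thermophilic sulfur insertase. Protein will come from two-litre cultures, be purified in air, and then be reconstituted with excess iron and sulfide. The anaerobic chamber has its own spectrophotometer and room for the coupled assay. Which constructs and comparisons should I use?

Losing cluster to air during the assays needn't concern me, as they can stay in the chamber.

I will, though, be judging parts by whether breaking them stops the whole, and a modest break often leaves it running. I remember the CLC-0 channel mutant whose slow gate is supposedly fixed open but still shuts often enough to bias recordings. If I remove one cysteine, two remain, and reconstitution will probably load that poorer site anyway. I could cross a real ligand off my list.

Singles can come out of reconstitution with near-wild-type spectra and roughly two-thirds activity, so none can be my negative control. I'll make all seven variants: three singles, three doubles and the triple. I'll take A410/A280 immediately after purification, with matched time in air, expecting singles near half of wild type. Then I'll reconstitute, desalt, rescan, check folding and assay equal amounts, looking for a stepwise decline towards the triple.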